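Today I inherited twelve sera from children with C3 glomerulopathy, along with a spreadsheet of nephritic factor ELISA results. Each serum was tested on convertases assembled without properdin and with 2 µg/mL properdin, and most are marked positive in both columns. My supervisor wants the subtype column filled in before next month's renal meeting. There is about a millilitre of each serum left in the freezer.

I cannot call the double positives independent. Properdin-inhibited antibodies often remain ELISA-positive at this concentration, which is below circulating levels, and both types lose some signal.

I will measure convertase stabilization in serum with and without properdin blockade, using matched controls and separate cutoffs. Activity only with properdin means dependent, activity either way means independent, and activity only under blockade means inhibited. For support, I will titrate properdin in the ELISA at zero, 0.5–4 µg/mL and higher, alongside functionally typed references. Until then, I will enter "undetermined."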